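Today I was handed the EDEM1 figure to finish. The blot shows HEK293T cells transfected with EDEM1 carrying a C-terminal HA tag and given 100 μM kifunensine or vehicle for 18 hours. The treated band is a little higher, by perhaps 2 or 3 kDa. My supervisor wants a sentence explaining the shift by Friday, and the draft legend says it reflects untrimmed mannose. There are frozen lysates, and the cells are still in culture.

I should remove the N-glycans with PNGase F and see whether the gap survives before I approve that legend. After long, high-dose kifunensine treatment, overexpressed EDEM1 can run slowly even without its glycans.

The arithmetic is tempting. At 162 Da per mannose, five glycans keeping one to four apiece gain 0.8–3.2 kDa. But EDEM1 sheds its signal sequence slowly, and keeping 20–40 residues would add around 2–4 kDa. My band fits either account. At least the HA tag is at the end that lets me see both the soluble and anchored forms.

The gel matters most. I will denature both lysates, split each into enzyme and mock reactions, and load all four together with the digests touching. To check completeness, I will see whether more enzyme or time moves the bands any further. If the digests line up, the shift belongs to N-glycans. Otherwise, I will subtract their gap from the mock gap to get a rough glycan share, since both effects could be present.

A surviving gap sends me back to the cells for microsomes. They get 30 minutes on ice in 0.1 M sodium carbonate, pH 11.5, followed by ultracentrifugation through a sucrose cushion. I need calreticulin released and calnexin pelleted to trust the separation. If treatment preserves the anchor, a larger fraction of EDEM1 should pellet. Aggregates would go there too, so I will check a separate aliquot for solubility in 1% Triton X-100. Actually showing that the sequence is retained would take something like N-terminal mass spectrometry.

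If the digest is not ready by Friday, I will write that EDEM1 migrated more slowly and that glycan or polypeptide processing could be responsible. If the gap survives, I will say mannose alone cannot explain it and offer delayed cleavage as a hypothesis. Another modification is possible, and I have no grounds to extend this to endogenous EDEM1 or short treatments.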